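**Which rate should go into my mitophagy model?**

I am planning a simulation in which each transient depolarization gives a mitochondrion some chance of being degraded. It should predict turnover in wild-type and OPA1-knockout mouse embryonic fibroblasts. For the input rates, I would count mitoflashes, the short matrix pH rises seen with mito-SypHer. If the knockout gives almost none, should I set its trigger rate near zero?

**Best answer:** A mitochondrion can depolarize without a detectable flash. In cultured mouse embryonic fibroblasts lacking OPA1, that is true of nearly every depolarization, and their frequency stays about normal. Your model would then predict far too little turnover. Since labs get differing results here, check your cultures before fitting anything. Film SypHer together with the potential dye TMRM, identify a few dozen reversible drops per line using only TMRM, and see which coincide with flashes. Report that fraction alongside depolarizations per cell per minute, and base your trigger rate on the TMRM events.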